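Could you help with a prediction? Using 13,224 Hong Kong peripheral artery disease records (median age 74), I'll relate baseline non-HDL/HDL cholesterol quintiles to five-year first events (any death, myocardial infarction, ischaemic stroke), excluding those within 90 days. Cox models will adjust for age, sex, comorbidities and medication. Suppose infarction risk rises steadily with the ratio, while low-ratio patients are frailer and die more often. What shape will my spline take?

The shape depends on which events fill your composite. In peripheral artery disease at a median age of 74, deaths will probably outnumber infarctions and strokes severalfold as first events, so the spline will largely trace mortality.

At low ratios, the excess deaths among frail patients should outweigh their fewer infarctions. Adjusting for age and comorbidities will capture only part of that frailty, and excluding 90 days will not remove a decline that unfolds over years. At high ratios, infarctions and coronary deaths push risk upward, although other deaths dilute that rise.

Pooling therefore changes the answer. Fit cause-specific splines for death, infarction and stroke, and report their event counts, so that nobody reads the composite as evidence that lowering the ratio is harmful.

Expect a U-shaped or reverse-J curve, with raised risk at low ratios, a minimum somewhere in the middle and an upturn at high ratios that may be weak if deaths dominate heavily, even though infarction risk itself climbs throughout.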